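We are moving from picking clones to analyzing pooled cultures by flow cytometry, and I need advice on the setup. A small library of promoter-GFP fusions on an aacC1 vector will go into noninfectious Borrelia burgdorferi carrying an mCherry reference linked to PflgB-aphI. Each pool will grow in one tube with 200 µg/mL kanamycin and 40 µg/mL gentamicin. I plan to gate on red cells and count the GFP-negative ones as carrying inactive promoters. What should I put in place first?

Fix the gentamicin dose first. The PflgB-aphI cassette in your red strain can make it about four times as tolerant of gentamicin, enough to grow at 40 µg/mL. Untransformed cells vastly outnumber transformants initially, so they could dominate each pool, and the cytometer would count them as inactive promoters.

Titrate the red parent, an unmarked strain and an aacC1 strain in duplicate twofold dilutions, mixing 100 µL of double-strength gentamicin with 100 µL of cells at 20,000/mL. Incubate at 34°C under 5% CO2. After at least four days, examine five dark-field views per well, then check medium color several days later. The lowest dose leaving red medium and no motile cells is the minimum inhibitory concentration (MIC).

Grow pools in 200 µg/mL kanamycin and at least 80 µg/mL gentamicin, meeting the parent's MIC while staying well below the aacC1 strain's. Twice the parent's MIC is sensible but unproven for dense pools, so keep an equally dense no-DNA tube throughout. Interpret GFP-negative events only if that tube shows no growth and PCR confirms the vector in your pools.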